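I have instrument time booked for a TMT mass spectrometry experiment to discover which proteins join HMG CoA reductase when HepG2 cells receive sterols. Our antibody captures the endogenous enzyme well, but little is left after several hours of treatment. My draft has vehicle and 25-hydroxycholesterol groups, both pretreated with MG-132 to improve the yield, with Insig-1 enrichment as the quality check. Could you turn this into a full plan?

The most important change is to take MG-132 out of your main comparison. It can preserve reductase and raise bound Insig-1 while lowering bound UBIAD1, a real partner. Your quality check could therefore pass while a protein you want drops off the list. Treating both groups equally is no remedy, because the drug can shrink the sterol response itself.

1. Run a pilot time course without inhibitor, blotting precipitates for reductase, Insig-1 and UBIAD1. Start around 45 minutes and accept some bait loss.
2. Deplete sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
3. Add vehicle or 1 µg/ml 25-hydroxycholesterol in that medium at 37°C for the chosen time. Leave out geranylgeraniol and extra mevalonate, since plentiful isoprenoids send UBIAD1 to the Golgi.
4. Lyse cold in 1% digitonin with protease inhibitors and immunoprecipitate, including control IgG on sterol-treated lysate. Grow more dishes if yield is low.
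5. Remove detergent, digest and label as usual. Give channels first to replicates of the inhibitor-free pair and the IgG control. Spend any spare ones on the same pair with MG-132, which does help some partners.
6. Subtract IgG background from each protein's reporter signal, then divide by the reductase signal in that channel. Confirm that sterol raises this ratio for both Insig-1 and UBIAD1.
7. If a candidate has only ever been tested with MG-132, record it as undetected in proteasome-inhibited cells until you have run it with and without the drug in parallel.

Evidence for this effect is thin, its cause is unproven, and how many partners it affects is unknown. The four-condition design would show whether it matters in your cells. You can still use MG-132 for a separate analysis of reductase ubiquitination.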